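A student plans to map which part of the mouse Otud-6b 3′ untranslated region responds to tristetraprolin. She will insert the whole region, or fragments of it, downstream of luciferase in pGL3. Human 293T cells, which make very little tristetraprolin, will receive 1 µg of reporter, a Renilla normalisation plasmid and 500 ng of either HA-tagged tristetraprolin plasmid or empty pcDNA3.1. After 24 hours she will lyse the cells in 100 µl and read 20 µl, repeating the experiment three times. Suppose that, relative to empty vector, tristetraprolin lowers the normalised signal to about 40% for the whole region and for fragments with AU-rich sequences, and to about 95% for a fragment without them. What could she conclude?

The obvious reading is that tristetraprolin represses the reporter through the AU-rich parts of the Otud-6b 3′ untranslated region. This would be undermined if overexpressed tristetraprolin lowered the ratio generally, by affecting the reporter's promoter, luciferase itself or the Renilla control. However, the fragment without AU-rich sequences shares all of these and stays at about 95%, so a general effect cannot explain a fall to 40%. The reading therefore holds. The region confers roughly 60% repression by tristetraprolin in these cells, and its AU-rich fragments are sufficient for the full response, consistent with tristetraprolin's known role in promoting decay of transcripts carrying AU-rich elements.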